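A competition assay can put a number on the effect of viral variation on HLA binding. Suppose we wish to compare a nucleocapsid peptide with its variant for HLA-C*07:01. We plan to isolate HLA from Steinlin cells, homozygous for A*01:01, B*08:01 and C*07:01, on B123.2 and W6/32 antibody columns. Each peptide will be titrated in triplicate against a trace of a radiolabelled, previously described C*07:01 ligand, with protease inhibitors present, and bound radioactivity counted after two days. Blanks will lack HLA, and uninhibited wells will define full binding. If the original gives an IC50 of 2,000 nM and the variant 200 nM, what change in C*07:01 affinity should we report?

If this number turned out wrong despite good controls, I would look first at which protein held the probe. B123.2 recognises HLA-B as well as HLA-C, and W6/32 recognises class I generally, so your preparation will contain B*08:01, probably in excess of C*07:01. Neither the blanks nor the uninhibited wells identify the molecule responsible for the counts.

However, the assay gets its specificity from the labelled ligand. To mislead you, B*08:01 would have to bind enough of it to supply a substantial share of the signal. The grooves have different preferences: C*07:01 favours arginine at position 2, whereas B*08:01 favours basic residues at positions 3 and 5. An established C*07:01 ligand at trace concentration is unlikely to bind B*08:01 well enough, even allowing for its greater abundance. A glance at the probe's sequence for that motif is sensible, but co-purification alone is no reason to reject the result.

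The other possibility is depletion, with B*08:01 soaking up a competitor or the receptor concentration setting a floor on the IC50. These assays normally use low nanomolar HLA, only part of which is available for peptide exchange. That is far below 200 or 2,000 nM, so it could remove little of either peptide. With the same trace probe and HLA preparation in both titrations, the correction from IC50 to dissociation constant is also small and largely cancels in the ratio.

I would report that the variant binds HLA-C*07:01 with about tenfold higher affinity, with the IC50 falling from 2,000 to 200 nM, and give the uncertainty from your curve fits. By the usual 500 nM convention, that is a shift from weak to intermediate binding. Present the values as competition IC50s that approximate affinity under your assay conditions.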